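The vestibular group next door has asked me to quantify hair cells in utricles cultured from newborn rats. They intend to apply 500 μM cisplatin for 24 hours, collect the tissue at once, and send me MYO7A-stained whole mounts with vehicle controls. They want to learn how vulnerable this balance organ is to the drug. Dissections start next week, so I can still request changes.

I'm wary because, in neonatal mouse cochlea, this regimen can strip MYO7A staining from cells that remain whole, probably by shutting down protein synthesis. Whether rat utricles do likewise needs testing. I'll request phalloidin plus a nuclear counterstain and base survival on bundles or cuticular plates paired with intact nuclei per unit area, however faint the antibody. Then I'll tally MYO7A-positive cells in those same fields. A shortfall confined to treated tissue would suggest fading. I'll also ask for utricles rested 24 hours without cisplatin, since recovered staining at constant structural density would support that reading.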